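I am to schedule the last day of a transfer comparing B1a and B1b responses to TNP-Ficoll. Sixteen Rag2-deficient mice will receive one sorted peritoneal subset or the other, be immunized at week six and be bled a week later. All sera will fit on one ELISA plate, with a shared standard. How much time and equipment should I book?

Plate effects would be most people's concern, but a single plate disposes of them. What bothers me is the seven-week gap between defining the groups and reading them out. A purity check describes one day. Afterwards cells can alter their markers, and rare passengers can multiply, so that groups which began distinct come to overlap.

Here the overlap could be one-sided. B1a recipients can acquire a substantial CD5-negative population, for reasons that aren't settled, whereas B1b recipients tend to stay as sorted. If those cells supply much of the antibody, I would overcredit B1a cells and might report no difference. The evidence is slim and labs disagree, so I have to see whether it happens here.

That means a full day with a cytometer. Every mouse needs its own serum and counted lavage, with no pooling. I'll gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, then set the CD5 boundary with a staining control and wild-type cells. I'll plot absolute B1a and B1b numbers by group first, and then TNP-specific IgM against each number, looking within groups as well as across them.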